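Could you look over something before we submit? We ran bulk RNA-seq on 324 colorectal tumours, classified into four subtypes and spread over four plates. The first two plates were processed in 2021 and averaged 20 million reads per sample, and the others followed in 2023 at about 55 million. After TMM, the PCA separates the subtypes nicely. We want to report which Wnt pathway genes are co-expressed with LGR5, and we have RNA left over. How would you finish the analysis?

Your later libraries are nearly three times larger, so library size tracks processing period and may carry other technical differences with it. TMM applies one factor per tumour, but many genes do not respond proportionally. Their leftover trends can invent or bury strong correlations, even when PCA looks convincing.

Start with the diagnosis. Compute L, the log library size from filtered raw counts, and every normalized gene's Spearman correlation with L. Absent dependence, about 95% should lie within ±2/√324, or ±0.11. Inspect both tails. Plot LGR5 (A) and each candidate (B) against L, and compare their correlation with the partial correlation, (rAB − rAL·rBL)/√[(1−rAL²)(1−rBL²)]. If dependence is negligible, keep TMM. Otherwise, use RUV-III:

1. Within each subtype and plate containing at least 12 tumours, average log raw counts separately over the three largest and three smallest libraries. These two pseudo-samples form a replicate set.
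2. Build analogous sets within subtypes across the two periods.
3. Choose negative control genes that reflect technical variation but little biology, starting with housekeeping genes.
4. Subtract each set's mean from its pseudo-samples. The top k right singular vectors of the resulting pseudo-sample-by-gene matrix become the rows of α.
5. Let Y be the sample-by-gene log raw counts, Yc its centred control columns, and αc the control columns of α. Calculate W = Yc·αcᵀ(αc·αcᵀ)⁻¹, and correlate genes in Y − Wα.
6. Repeat the diagnosis, choosing the smallest k that clears the dependence while retaining subtypes and established co-expression.

If the groups prove too small, regress each gene on L instead. RUV-III has not been shown to be superior, so comparing the two is sensible. Both can remove biology confounded with library size, so check whether the periods included different kinds of patients. Finally, confirm your main pairs by qPCR on the remaining RNA, and examine cell composition separately.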